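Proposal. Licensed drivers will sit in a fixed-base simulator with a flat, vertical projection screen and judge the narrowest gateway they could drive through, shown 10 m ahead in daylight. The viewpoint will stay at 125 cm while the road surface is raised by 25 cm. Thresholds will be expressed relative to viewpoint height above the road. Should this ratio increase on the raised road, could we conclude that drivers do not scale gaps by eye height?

Review. The inference depends on participants receiving the whole of the manipulation that was programmed. When only the programmed amount is known, a weak response has two readings: people made little use of the cue, or the cue as they perceived it changed less than intended.

For people judging doorways in displayed rooms, the second is a real possibility. Their perceived eye level can be displaced from the vanishing point and can go partway up with a raised floor. As the mechanism is unknown, its extension to roads is only a suspicion. But if your drivers experienced a 10% loss of height instead of 20%, and scaled to it perfectly, your ratio would rise by about 12%. The proposed conclusion would then be false.

I recommend measuring subjective eye height for every driver on both roads. Following the gap trials, with the seat untouched and the gateway at one width, obtain six to ten adjustments of a line to apparent eye level, balancing upward and downward starts. Convert the mean screen height above that road's gateway base by multiplying by 10 m over the screen distance in metres. A ratio to this height that stays steady, with a narrow confidence interval, would be consistent with scaling. An increase in both ratios would leave room for other cues, such as road texture. The proposal should commit to reporting the two side by side.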